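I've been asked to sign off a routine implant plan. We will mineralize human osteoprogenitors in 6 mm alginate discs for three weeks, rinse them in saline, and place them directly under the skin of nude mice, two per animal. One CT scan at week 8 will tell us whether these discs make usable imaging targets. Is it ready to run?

What bothers me is that something started in culture is judged once, long after its support ends. Living systems turn things over, so an early signal can be gone before anyone looks. After deletion of a gene that mouse sperm precursors need, for instance, the affected cells die, and late samples mostly show cells that escaped deletion.

Here the perishable signal would be mineral, since nothing we implant supplies a bone-inducing factor. A blank scan could make me reject discs that had been useful for weeks.

In gelatin methacryloyl gels without BMP-2, precultured mineral is visible during weeks 1–3 and resorbs after about week 5. That evidence is thin, and for alginate it is only a suspicion. I'll ask for a pilot scanned before implantation and weekly through week 5, at a fixed threshold, keeping the week 8 scan too. Provisionally, we should use the discs by week 3. If they must last eight weeks, I'll add BMP-2 at implantation and check that they do.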